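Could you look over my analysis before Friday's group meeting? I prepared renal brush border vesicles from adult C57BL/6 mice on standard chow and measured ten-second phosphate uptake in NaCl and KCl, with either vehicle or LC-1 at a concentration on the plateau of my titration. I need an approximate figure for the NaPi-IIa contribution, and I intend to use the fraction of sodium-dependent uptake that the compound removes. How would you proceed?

Go ahead as you intended. That calculation misleads in human kidney vesicles, where LC-1's additional block of NaPi-IIb and NaPi-IIc adds roughly 20–40 percentage points and a selective inhibitor such as BAY-767 is needed. Your vesicles come from adult mice, in which those two transporters carry almost none of the uptake.

Subtract KCl from NaCl uptake to obtain V for vehicle and P for LC-1, then calculate 100 × (V − P)/V for each preparation. This is total SLC34 activity, which in your animals is a good estimate of NaPi-IIa. Expect somewhere around 80%.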